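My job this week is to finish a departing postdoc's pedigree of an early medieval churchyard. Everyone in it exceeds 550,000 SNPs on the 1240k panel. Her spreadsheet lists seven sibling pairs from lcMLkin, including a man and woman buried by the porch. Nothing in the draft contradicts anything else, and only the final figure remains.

A consistent draft could still hide a mother and son, because lcMLkin can put them among siblings even with this many SNPs. I won't wait for a contradiction. Every first-degree pair gets individual GLIMPSE imputation, ancIBD, and a windowed pseudo-haploid mismatch plot. If the porch pair shares almost the entire autosomal genome and their mismatch holds at three quarters of the unrelated baseline, I'll separate their generations. Siblings should share about three quarters of the genome, with long mismatch plateaus at half and full baseline too. Conflicting results leave the type undecided.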